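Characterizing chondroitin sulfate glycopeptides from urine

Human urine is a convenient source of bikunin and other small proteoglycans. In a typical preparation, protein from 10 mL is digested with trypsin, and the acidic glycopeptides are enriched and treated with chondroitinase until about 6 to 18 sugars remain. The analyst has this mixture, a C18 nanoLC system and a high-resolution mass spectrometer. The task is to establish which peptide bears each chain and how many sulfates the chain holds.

Both answers can come from one positive-mode run. Beginners often expect protonation to strip sulfates and so choose negative mode or polarity switching. Extensive loss does occur in HCD, but it appears limited in a gentle source. Negative mode also sequences peptides poorly, and switching costs time needed for weak ions. **Read the peptide from the fragments and the sulfate count from the intact precursor.**

1. Use solvents containing 0.2% formic acid and spray near 1.8 kV. Acquire MS1 over m/z 600–2000 at 120,000 resolution.

2. Select charges 2+ to 7+ in a three-second cycle. Collect HCD at 30% and 40% energy and 30,000 resolution, from m/z 100.

3. Search semitryptic peptides for serine additions of 993.2809 + 379.1115k + 79.9568s. Here k counts disaccharides beyond the unsaturated hexasaccharide, and the sulfate number s runs from zero to k + 3. Treat the entire glycan as a neutral loss, with tolerances of 5 ppm for precursors and 20 ppm for fragments. Trace longer chains manually through disaccharide and sulfate increments.

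4. Demand at least three b/y ions, the bare peptide or a linker ladder, and m/z 362.11. An additional ion at 380.12 supports eight or more sugars.

5. Subtract adducts and other modifications from the neutral monoisotopic precursor mass to obtain M. Calculate s = (M − peptide − 993.2809 − 379.1115k)/79.9568. The composition with integer s must agree within 10 ppm.

6. Rule out phosphate, which mimics sulfate. Phosphoxylose adds 212.0086 Da to the bare peptide, whereas sulfated xylose adds 211.9991 Da.

7. Overlay precursor chromatograms 79.9568 Da apart. Separate peaks support genuine glycoforms, while matching traces may be source fragments. Bikunin should show roughly one sulfate per GalNAc near the linker. If loss looks substantial, soften the source and treat existing counts as minimums.

The last check matters because the evidence comes from one setup, without a direct comparison of polarities. Undigested chains are often too heterogeneous to assign, and locating individual sulfates probably requires negative-mode fragmentation.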